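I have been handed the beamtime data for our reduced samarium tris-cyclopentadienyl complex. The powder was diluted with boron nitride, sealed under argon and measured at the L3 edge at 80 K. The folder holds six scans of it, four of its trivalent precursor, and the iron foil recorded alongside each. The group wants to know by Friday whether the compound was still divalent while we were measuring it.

My first thought is to compare the white lines, the main absorption peaks. Is there any reason that would mislead me?

It misleads when reduction puts the electron into a diffuse 5d orbital, as in the Gd or Ho members of this family. Their peaks move by only 0.2–1 eV, so an intact sample looks oxidized. For those, I would check that the precursor's second-derivative minimum, 2–3 eV below its peak, had vanished.

But this is samarium, and Sm(II) is 4f⁶5d⁰. The added 4f electron lowers the white line by 7–8 eV, so peak position will answer the question. Sm(II) also keeps the shoulder behind that minimum, so finding it would say nothing about oxidation.

I will align the scans on the foil, normalize them identically and overlay sample and precursor. A dominant peak 7–8 eV below the precursor's means predominantly Sm(II). I will look for a contaminant peak at the precursor's position, then compare scans one and six to see whether any grew in the beam.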